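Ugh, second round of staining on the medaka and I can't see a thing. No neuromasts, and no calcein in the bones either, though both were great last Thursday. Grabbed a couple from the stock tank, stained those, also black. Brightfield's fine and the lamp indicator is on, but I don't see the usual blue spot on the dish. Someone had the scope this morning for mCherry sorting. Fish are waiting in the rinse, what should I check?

The scope is most likely still set up from the mCherry sorting. With no blue spot, the dyes aren't being excited, so your staining is probably fine. Put white paper on the stage and check these in order, without looking into the beam.

1. Switch back to the GFP filter set you used on Thursday and click it fully into place. A green or yellow spot on the paper means the mCherry set is still in. On an LED system, select the blue channel too.
2. If there is no spot at all, open the fluorescence shutter, including any manual slider or software control. The lamp indicator stays on with it closed.
3. Turn up the intensity, open the iris and remove any neutral density filters.
4. If every channel is still dark, check that the light guide is seated and look for a lamp warning. Let a mercury lamp cool for about 30 minutes before restarting it.

Once the blue is back, yellow highlighter on the paper should glow. If it does but the camera stays black, check the port selector and reload Thursday's settings.

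Meanwhile, keep the fish in clean tank water, shaded from light. Image neuromasts first, since that signal fades while calcein lasts for days. If ten minutes doesn't solve it, ask this morning's user or borrow another GFP scope.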